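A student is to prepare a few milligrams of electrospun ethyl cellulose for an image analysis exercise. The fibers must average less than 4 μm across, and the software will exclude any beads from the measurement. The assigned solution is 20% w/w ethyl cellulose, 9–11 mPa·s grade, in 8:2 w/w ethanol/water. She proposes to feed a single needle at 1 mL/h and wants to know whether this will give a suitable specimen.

**1. When would such a slow feed be a poor choice for this solution?**

It would be a poor choice if she needed grams of material or porous fibers. Spun downward in short runs, this solution gives a steady jet at 150 mL/h and over 100 times the output at 1 mL/h. That option is easy to miss because the jet can be unstable at 10–30 mL/h, which looks like the upper limit. Someone after bulk or porosity should test beyond that range.

**2. Which requirement settles her choice?**

The diameter limit settles it. Fast feeding gives fibers of about 6 μm, well above her ceiling, while slow feeding gives about 3.5 μm. The drawbacks of slow feeding cost her nothing, since the software ignores beads and she needs very little material. Her proposed rate is right, and a fast trial would serve no purpose.

**3. How should she make and check the specimen?**

For 10 g of solution, she dissolves 2 g of ethyl cellulose in 6.4 g of ethanol and 1.6 g of water. She loads a syringe, fits a 22 G needle and points it down at a collector 20 cm below, inside a fume hood at about 25 °C and 40% humidity. She then applies 15 kV and feeds at 1 mL/h for ten minutes, keeping an eye on the jet.

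With the voltage off and the equipment discharged, she removes the deposit, dries it and weighs it. Under a calibrated microscope, she measures fiber widths between the beads in several fields, because the expected average is fairly close to her limit. She should expect solid, beaded fibers. Once she has confirmed a mean below 4 μm, she should use the specimen and keep 1 mL/h for any repeats.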